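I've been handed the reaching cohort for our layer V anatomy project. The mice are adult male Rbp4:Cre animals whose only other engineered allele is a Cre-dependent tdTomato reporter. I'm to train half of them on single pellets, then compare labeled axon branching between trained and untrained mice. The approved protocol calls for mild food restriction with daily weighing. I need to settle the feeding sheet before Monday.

Reaching scores come from mice hungry enough to work for pellets, so I should consider whether this line tolerates rationing. Rbp4:Cre also recombines in liver. When it activates MEK1, the mice have enlarged livers and, anecdotally, can sicken and die under mild restriction. With that cross I would fast for just 2-4 hours before each session.

In my mice, Cre only switches on tdTomato. They have no activated MEK1, so that concern doesn't apply. I'll use the approved restriction and routine weighing for both trained and untrained groups.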